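Sixteen hours in rapamycin can kill newly made yeast lacking END3, yet spare the library strain with that deletion. Years of regrowth are not required to explain it: ordinary passaging probably favours mutants that offset the defect.

Likewise, when a yeast editing plasmid repeats its GAL1 promoter, the largest colonies tend to lack edits, probably having recombined away their burdensome machinery. In both, multiplying cells seem to sort themselves by fitness.

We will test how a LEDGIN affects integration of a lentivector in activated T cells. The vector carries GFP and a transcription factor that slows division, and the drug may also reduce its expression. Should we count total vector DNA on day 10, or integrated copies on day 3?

A costly cargo passed through many divisions tends to lose out. Here silencing could provide the relief that mutation probably gives yeast, leaving treated cultures with better retention and the drug underrated.

With single-round HIV reporters, expressing T cells appear to be outgrown, and waiting out unintegrated DNA can flatten or invert the curve. Suspect this with our vector and choose day 3.

1. Run Alu-LTR qPCR then, with primers suited to the vector, normalizing to a single-copy gene.
2. Repeat around day 7.
3. Divide late by early values. If this rises with dose, use only the early curve for integration.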